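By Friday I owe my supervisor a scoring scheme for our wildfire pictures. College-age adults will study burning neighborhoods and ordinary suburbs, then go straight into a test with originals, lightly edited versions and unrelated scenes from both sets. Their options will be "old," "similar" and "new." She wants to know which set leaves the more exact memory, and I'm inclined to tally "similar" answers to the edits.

A quick tally could crown the fires just because of the answer I counted. For young adults tested right after viewing scenes, emotional pictures win on "similar" scoring and neutral pictures win on "new" scoring. I have no firm basis for preferring either.

I'll report both for every participant and set: P(similar | edit) − P(similar | unrelated) and P(new | edit) − P(new | original), with P meaning response proportion. If they clash, I'll tell her the outcome depends on scoring, and try making new participants choose between originals and their edits before declaring a winner.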